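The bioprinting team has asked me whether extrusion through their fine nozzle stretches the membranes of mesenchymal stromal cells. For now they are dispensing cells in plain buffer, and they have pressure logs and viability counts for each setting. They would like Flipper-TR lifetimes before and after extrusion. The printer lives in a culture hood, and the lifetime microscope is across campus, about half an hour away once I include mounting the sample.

Above all, I must get already stained cells into fixative the moment they leave the nozzle. If I carried them across campus alive, they could relax and look untouched. Paraformaldehyde can preserve the longer lifetime of a stretched membrane, but only if it arrives before recovery.

So I'll label first, using 1 µM probe at 37 °C for 40 minutes, and dispense straight into paraformaldehyde at a final 4%. Fixation gets 15 minutes at room temperature, then two washes. Unprinted cells and cells rested for ten minutes after printing get the same treatment.

Support for this is slim and may not extend to our cells. My check will be a matching fixed pair in full-strength and half-strength phosphate-buffered saline, caught while the latter cells are swollen. If those don't read higher, a flat printing result tells me nothing.

I'll settle everything on poly-L-lysine glass, image equators after equal waits, and take the photon-dominant lifetime from a biexponential fit. The team will get relative shifts, since live calibrations cannot turn these into absolute tensions.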